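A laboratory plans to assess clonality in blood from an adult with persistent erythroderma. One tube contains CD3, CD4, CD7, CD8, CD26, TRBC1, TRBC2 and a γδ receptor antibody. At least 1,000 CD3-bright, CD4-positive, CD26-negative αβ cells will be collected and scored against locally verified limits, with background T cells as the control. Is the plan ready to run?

Clonality here rests on sorting cells between two alternatives, so ask whether either is merely inferred. When only one is measured, a weak signal cannot be assigned. TRBC1 staining alone commonly gives dim subsets even in benign samples, for unknown reasons, and these can be mistaken for clones.

That mistake requires the second isoform to go unmeasured. This tube includes TRBC2, so each cell is read for both, within a gate drawn on other markers.

Run the plan as written. Plot the isoforms against each other and divide TRBC2-positive by TRBC1-positive events. Report restriction if the ratio lies outside the laboratory's limits, typically below 0.18 or above 5.7.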